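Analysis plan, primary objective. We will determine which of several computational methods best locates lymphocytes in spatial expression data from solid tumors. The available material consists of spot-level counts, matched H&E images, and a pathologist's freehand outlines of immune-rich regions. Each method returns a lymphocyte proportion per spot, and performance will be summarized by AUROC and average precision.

Outlines can omit entire dense infiltrates, penalizing methods that detect them, so unmarked spots will be audited before scoring. On every slide, including those without outlines, we will pool unmarked spots that any method scores unusually high. We will add equally many random spots, plus annotated positives. A second pathologist, blinded to group and predictions, will grade shuffled, spot-sized crops from 1 (low infiltration) to 3 (high). Candidates that exceed random spots on a one-sided rank-sum test and resemble annotated positives will indicate omissions. Predictions alone will never change a label.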